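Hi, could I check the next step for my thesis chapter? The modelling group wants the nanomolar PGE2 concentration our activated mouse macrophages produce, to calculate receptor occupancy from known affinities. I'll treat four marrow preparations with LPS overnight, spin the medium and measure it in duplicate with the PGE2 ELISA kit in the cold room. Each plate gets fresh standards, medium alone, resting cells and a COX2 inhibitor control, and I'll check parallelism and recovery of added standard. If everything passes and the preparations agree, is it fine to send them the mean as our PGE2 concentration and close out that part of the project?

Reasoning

The number starts with PGE2 leaving the cells, so I first wonder how much disappears before sampling. Some may degrade overnight, but it is reasonably stable in culture medium, and little should go down with the pellet. What does matter is that it accumulates in a volume chosen by the experimenter. Halving the medium could roughly double the concentration, and four preparations plated alike would still agree.

Within that medium, some PGE2 will bind albumin if serum is present, as it usually is for marrow macrophages. Receptors respond to the free portion. Dilution for the ELISA and capture by antibody release the bound portion, so the assay should report something near the total. Good recovery of added standard would be consistent with that, and would not tell me how much was free in the dish.

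Next the sample meets the antibody. Medium blanks, parallelism and recovery deal well with background and most matrix interference. However, activated macrophages release other prostanoids, and any that compete for the antibody will be counted as PGE2. These would also rise with LPS and fall with the COX2 inhibitor, and could dilute in parallel and leave spike recovery intact. Labs differ on whether the ELISA actually reads high in such samples, and the error might be small with a selective antibody, but these controls cannot establish that. A consistent overestimate is tolerable in a fold change, whereas it goes straight into an occupancy calculation, especially near the dissociation constant.

So I would not close this out on the mean alone. I am confident it represents total immunoreactive PGE2 under these culture conditions, and unsure how far it exceeds the free concentration. I would check split samples by LC-MS/MS with a deuterated standard and, if the medium contains serum or albumin, measure the free fraction by equilibrium dialysis. Then I would send the corrected value, labelled with cell number, volume and collection time.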